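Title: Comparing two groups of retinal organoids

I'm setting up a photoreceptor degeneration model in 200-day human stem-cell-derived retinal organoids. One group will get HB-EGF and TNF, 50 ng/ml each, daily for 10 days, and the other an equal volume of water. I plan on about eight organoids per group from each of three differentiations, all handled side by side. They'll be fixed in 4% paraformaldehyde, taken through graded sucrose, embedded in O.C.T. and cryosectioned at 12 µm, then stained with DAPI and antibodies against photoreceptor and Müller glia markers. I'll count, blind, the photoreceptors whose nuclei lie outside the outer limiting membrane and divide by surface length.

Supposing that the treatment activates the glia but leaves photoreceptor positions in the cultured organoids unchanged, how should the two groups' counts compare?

Nuclei outside the outer limiting membrane lie at the organoid's exposed edge, where sectioning can occasionally displace cells. To create a difference, though, that damage would have to affect treated organoids preferentially. Glial activation could alter the living tissue's mechanics, but both groups are crosslinked before freezing and cutting, cryoprotected and processed side by side. Any displacement should therefore add only a small, shared background.

The two groups should have similar, low counts per unit of surface length, with differences within the variation among organoids and differentiations. Treated organoids should show stronger reactive glial staining, such as GFAP if included, without an increase in photoreceptors beyond the membrane.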